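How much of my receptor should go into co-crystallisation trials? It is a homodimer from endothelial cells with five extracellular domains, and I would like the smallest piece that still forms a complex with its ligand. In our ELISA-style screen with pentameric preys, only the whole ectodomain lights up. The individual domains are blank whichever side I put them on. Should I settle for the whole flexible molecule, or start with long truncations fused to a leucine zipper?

Either choice could saddle you with a large construct when one domain would do. Domains from homodimers can look blank both ways on plates yet bind almost normally by surface plasmon resonance (SPR). How often is unknown, so test all five before cloning. Immobilise biotinylated domains and whole ectodomain at equal molar density beside a tag-only reference, then inject freshly gel-filtered monomeric ligand across 0.1 to 10 times the intact KD. Take forward any domain with specific, saturable, near-intact binding. Check that its complex also forms in solution, because dimerisation may still matter.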